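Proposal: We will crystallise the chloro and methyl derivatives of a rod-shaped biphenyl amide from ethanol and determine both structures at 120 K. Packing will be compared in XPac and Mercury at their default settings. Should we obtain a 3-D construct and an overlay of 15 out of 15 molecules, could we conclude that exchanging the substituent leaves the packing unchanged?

Review: The claim concerns entire crystals, whereas each test can be satisfied by a portion. Whenever that is so, differences in the remainder cost nothing, and agreement looks more complete than it is. Here the portions are the subset that XPac finds and the small cluster that Mercury builds, so you could declare the substituents interchangeable when they pack differently.

XPac can report a 3-D construct from alternate molecules alone. With rods, Mercury's 15 molecules can all belong to one double layer, which may stack differently in the two crystals. Please commit to inspecting the construct for skipped molecules, and to overlaying 20 to 30 molecules, allowing molecular differences and starting at tolerances of 20% and 20°. Claim isostructurality only if the construct includes every molecule and the larger cluster, visibly reaching beyond a double layer, matches completely.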